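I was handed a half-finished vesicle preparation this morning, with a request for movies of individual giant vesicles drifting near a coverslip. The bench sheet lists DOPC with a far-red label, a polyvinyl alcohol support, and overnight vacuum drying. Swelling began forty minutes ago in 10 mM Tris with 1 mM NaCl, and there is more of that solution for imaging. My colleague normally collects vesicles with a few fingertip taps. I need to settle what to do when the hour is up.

My first question is what shape the vesicles have on the support, because that decides how they will come off. If they had swollen in something like 150 mM NaCl, I would expect attached half-spheres pressed against each other, and tapping would give me clumps. In that case I would want a lightly loaded film and slow pipetting right above it.

The sheet says 1 mM NaCl, though, which is less than a hundredth of that. Even with the Tris, this is a low-salt preparation. I expect closed spheres sitting apart, so my colleague's taps are the right way to collect them, and I will keep to the routine.

While the swelling finishes, I will give the imaging chamber five minutes with 3 mg/ml beta-casein so that the vesicles survive contact with the glass. Then I will tap gently, cut the end off a tip, and move the suspension across. I will pick lone vesicles of about 10–100 µm with clean interiors and start recording.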